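A yeast geneticist naturally assumes a fragile wall when a mutant needs osmotic support, is sensitive to a wall-damaging drug and keeps its wall alarm switched on. Yet glycerol retention can cause all three, probably through excess internal pressure. Observations that report the same downstream consequence cannot distinguish its causes, however many are collected.

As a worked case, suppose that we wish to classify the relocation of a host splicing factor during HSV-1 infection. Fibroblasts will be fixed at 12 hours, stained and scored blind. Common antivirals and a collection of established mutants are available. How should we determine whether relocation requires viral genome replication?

The tempting choice, two polymerase inhibitors backed by a polymerase deletion, gathers three observations of one perturbation, and a single alternative could explain them all. Just as wall stress can reflect weakness or pressure, lost relocation could reflect absent replication or the accompanying collapse in viral RNA. We might assign to replication an event that needs only strong expression. Such blocks do misclassify tRNA induction, possibly in this way, though the splicing factor needs its own test.

Separate the explanations by including an ICP4 mutant, which cannot replicate but overproduces immediate-early transcripts. In parallel wells, measure genomes by qPCR and total viral RNA by sequencing, with spike-ins added before ribosomal depletion. Relocation without genome amplification rules out a strict requirement. If every nonreplicating infection fails, report the result as confounded unless at least one reaches the viral RNA level of an infection that causes relocation.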